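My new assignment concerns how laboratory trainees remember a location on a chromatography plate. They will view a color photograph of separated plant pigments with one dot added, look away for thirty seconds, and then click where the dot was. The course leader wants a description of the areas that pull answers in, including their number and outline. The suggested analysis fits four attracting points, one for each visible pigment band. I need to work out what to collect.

Choosing four points would settle the number before I had any data, and would give me no outlines. When remembered dots are relayed between people, they form graded clusters. On simple shapes, those lie toward edges and vertices and exceed the classic prototypes in number. On natural scenes, even 20 prototypes are a poor approximation.

However, those findings concern static grayscale images remembered for a second or two. They aren't established for color plates or a thirty-second wait. I'll therefore try serial reproduction on one photograph and test it against the fit.

First, I'll scatter about 500 starting dots uniformly at random. Trainees will get a one-second look, followed by our thirty-second delay, and will answer with the photograph randomly repositioned on screen. Each click will become the stimulus for a trainee who hasn't seen that chain. About 20 passes means roughly 10,000 responses, with everyone able to serve once in many chains. I'll inspect the late passes to make sure the distribution has stopped moving.

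Next, I'll smooth the last positions with a Gaussian kernel. I can begin with 0.04 of image size, which works for scenes, where shapes take 0.025. I'll note where each region lies, how strong it is and how elongated it is. Tracing band edges automatically is no substitute, because clusters can form even at illusory corners.

Then comes the test. I'll build the prototype fit from the same number of responses as the chains used, on the same photograph, and gather a fresh set of single reproductions. For each new error, I'll compare its direction with the fit's prediction and with the direction of rising density.

Since smoothing and sample size affect how many peaks appear, any number I quote will be descriptive and will come with the kernel width, viewing time and delay. If the new errors follow the density better, I'll hand over the whole map; if they favor the fit, I'll use that and say that four was imposed.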